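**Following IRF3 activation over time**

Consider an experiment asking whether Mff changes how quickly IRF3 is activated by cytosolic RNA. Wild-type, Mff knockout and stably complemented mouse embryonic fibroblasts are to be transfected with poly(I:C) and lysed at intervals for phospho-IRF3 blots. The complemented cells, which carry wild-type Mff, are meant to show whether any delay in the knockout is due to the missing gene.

Establish that the complemented cells recover IFN-β induction before collecting the time course. Transfect them with 1 µg/mL low-molecular-weight poly(I:C), alongside wild-type and empty-vector knockout cells. After 8 h, divide each line's normalized IFN-β mRNA by its unstimulated value. Rescue means a clear rise above the knockout in the direction of wild type. Waiting until 24 h can conceal the deficit, because the wild-type response subsides.

This precaution is needed because stable wild-type Mff does not always work in these fibroblasts. It can become heavily phosphorylated on S146, an AMPK site, and lose antiviral function while remaining readily detectable. Fission offers no assurance, as the phosphomimetic S146D fragments mitochondria without restoring cytokines. A defective control could therefore make an IRF3 delay appear unrelated to Mff.

When a line fails, examine its phosphorylated and total Mff, then replace it with transient wild-type Mff or stable S146A, both of which rescue. For this time course, retain a passing line. Otherwise transfect wild-type plasmid without selection, bringing DNA to 1.25 µg per well with empty vector, and retest before timing IRF3.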